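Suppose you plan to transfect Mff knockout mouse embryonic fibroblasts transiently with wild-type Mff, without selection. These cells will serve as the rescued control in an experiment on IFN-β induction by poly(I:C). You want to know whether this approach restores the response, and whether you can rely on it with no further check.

**Does this approach work?**

Yes. Transient wild-type Mff restores IFN-β induction in these fibroblasts.

**Would stable expression be equivalent?**

Not reliably. At least one stable wild-type line fails because its Mff is heavily phosphorylated at S146. Stable, non-phosphorylatable S146A does rescue.

**What remains to be checked?**

Confirm that your own transfection rescues, which neither expression nor fission shows. Measure IFN-β mRNA 8 h after poly(I:C) transfection against unstimulated wells, saving phospho-Mff blots for diagnosing failure. Proceed once induction clearly exceeds the empty-vector knockout's and moves toward wild-type levels.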